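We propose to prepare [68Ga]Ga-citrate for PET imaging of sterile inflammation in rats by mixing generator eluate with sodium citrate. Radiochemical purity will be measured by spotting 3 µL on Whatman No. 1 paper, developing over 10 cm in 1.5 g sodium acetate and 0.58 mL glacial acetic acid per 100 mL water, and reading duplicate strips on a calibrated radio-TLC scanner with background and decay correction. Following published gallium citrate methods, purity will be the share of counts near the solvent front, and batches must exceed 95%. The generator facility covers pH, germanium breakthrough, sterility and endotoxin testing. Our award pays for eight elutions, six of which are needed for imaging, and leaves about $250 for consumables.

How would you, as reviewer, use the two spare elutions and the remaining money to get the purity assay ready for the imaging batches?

The assay counts everything near the solvent front as gallium citrate, so its value depends on where the impurities run. Colloidal gallium should stay at the origin. Uncomplexed gallium is less predictable, because the mobile phase is an acetate buffer near pH 5, and acetate is a weak ligand that helps keep gallium soluble. Gallium that never bound citrate could therefore travel with the product, allowing a failed preparation to read above 95%, though results differ between laboratories on whether free gallium runs this way on paper.

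Several other concerns are already covered. Calibration, background subtraction and decay correction address counting errors, duplicates reveal erratic spotting, and the facility tests pH and germanium breakthrough. None of these establishes chemical selectivity, however, and neither does following a published method. Two rehearsal batches could give excellent, matching numbers whether or not the separation works.

I consider comigration a substantial risk, although hydrolysis or adsorption might hold free gallium back on this paper. A preparation without citrate would settle the matter, and since each strip takes only 3 µL, one elution can supply every comparison needed within the 68-minute half-life.

I would split the first spare elution three ways. One portion becomes the normal product, another receives no citrate but is matched for dilution and pH, and the third remains acidic eluate, representing soluble unbound gallium. If the formulation is near neutral, the matched portion should also show how hydrolysed gallium behaves. All three should run in duplicate in the proposed system and in one alternative, such as silica-impregnated glass fibre strips in methanol and acetic acid. The $250 should go toward those strips and solvents, bought beforehand. A system is acceptable only if both preparations without citrate clearly fail, leaving little activity in the product region. If the paper method meets that test, the applicants should keep it.

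The second elution should confirm the chosen system on a fresh batch with the same controls and integration boundaries fixed in advance. If neither system distinguishes them, it should go toward another mobile phase, and until one succeeds the result should be reported only as noncolloidal gallium. I would support the six imaging batches once the assay has shown that it can reject a preparation containing no citrate.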